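The point of putting diacetylene tails on peptides is to let light stitch their fibres together and strengthen a gel. I would have acidified them until they assembled as firmly as possible. Apparently a runny neutral solution can react better, probably because the reaction needs one particular packing.

I also read about spinning blood to measure the lipid sphingosine 1-phosphate in plasma. A moderate spin removes the platelets that inflate the reading. A longer, harder one lifts it slightly again, possibly because crushed-together red cells release their own supply.

I see no common mechanism, just two preparations that improve with effort and then get worse.

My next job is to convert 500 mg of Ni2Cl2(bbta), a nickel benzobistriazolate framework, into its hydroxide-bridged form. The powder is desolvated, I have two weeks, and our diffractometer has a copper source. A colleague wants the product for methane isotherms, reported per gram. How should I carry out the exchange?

My instinct is to drive it to completion with concentrated KOH, which would be my version of the acid or the hard spin. Whatever removes chloride most forcefully may also attack the structure that I need. In the cobalt analogue, KOH can leave significant Co(OH)2, probably by extracting metal from the linker, although laboratories don't all agree. I can only suspect that nickel does likewise. If so, the dead weight would make the framework look like a poorer methane adsorbent than it is.

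The cobalt remedy is a lot of weak base: 1 M aqueous ammonia at 1 mL per mg, for three fresh 24-hour soaks at room temperature. Unlike slowing a centrifuge, this introduces a new reagent, and ammonia can carry nickel off as ammine complexes. So I'll try 25 mg in 25 mL first, alongside a KOH portion, and test the liquids for nickel. After washing, I'll check chlorine, CHN composition and Ni(OH)2 reflections. If ammonia passes, the rest gets the same three soaks.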